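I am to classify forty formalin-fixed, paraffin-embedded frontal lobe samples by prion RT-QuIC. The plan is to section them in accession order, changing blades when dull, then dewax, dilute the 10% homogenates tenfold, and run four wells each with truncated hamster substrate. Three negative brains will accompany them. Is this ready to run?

We would be compensating for weak material by loading plenty, with little evidence of how negatives behave at that load. A rare false signal easily escapes a few controls and then turns up among the more numerous unknowns.

Our load is 10⁻² tissue. Dewaxed brain amplifies there, but in some laboratories so do negatives, for reasons unknown. A shared blade could also pass seeds between blocks. Either way, I would overcall disease.

So I will revise the plan. Each block gets one new blade to trim its face and another to cut the sample. I will titrate known positives, including weak ones, and dozens of identically processed negatives from 10⁻² to 10⁻⁸. Reactive negatives and suspect samples get cleanly recut, since random reactions may fade on repetition while carry-over can recur. Then I will make every call at the dilution that best separates the groups, trying 10⁻⁴ tissue first, or 1:1,000 of the homogenate.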